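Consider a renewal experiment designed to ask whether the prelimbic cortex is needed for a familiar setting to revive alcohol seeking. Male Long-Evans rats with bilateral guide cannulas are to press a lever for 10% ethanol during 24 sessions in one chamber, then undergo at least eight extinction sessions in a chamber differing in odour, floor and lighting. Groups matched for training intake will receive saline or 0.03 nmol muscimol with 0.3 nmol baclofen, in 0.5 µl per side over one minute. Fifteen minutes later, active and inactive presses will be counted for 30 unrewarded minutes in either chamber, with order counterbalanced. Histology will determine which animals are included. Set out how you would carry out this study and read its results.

I first ask whether drugged rats might simply press less because they move poorly. Comparing chambers would not necessarily cancel that, since extinction responding and inactive presses may be too low to reveal a deficit. Yet mimicking lost renewal would take substantial impairment, and this is a modest, conventional dose in a region whose inactivation generally spares lever pressing. Spread towards motor cortex should be limited with accurate placements, so I think this explanation unlikely. Normal first-press latencies and movement on video would add reassurance.

I would run the study as planned, counterbalancing which chamber serves for training, confirming meaningful ethanol intake and extinguishing to a stable low rate. I would habituate rats to infusion handling, leave injectors in place for a minute, and test each chamber on a separate day. I would exclude placements outside prelimbic cortex, particularly infralimbic ones.

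The key result is the treatment by context interaction on active presses. Saline rats should press much more in the training chamber, and I expect inactivation to shrink that difference. With activity preserved, I would conclude that prelimbic cortex is needed for full renewal of alcohol seeking. Equal renewal in both groups would argue against that requirement under these conditions.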